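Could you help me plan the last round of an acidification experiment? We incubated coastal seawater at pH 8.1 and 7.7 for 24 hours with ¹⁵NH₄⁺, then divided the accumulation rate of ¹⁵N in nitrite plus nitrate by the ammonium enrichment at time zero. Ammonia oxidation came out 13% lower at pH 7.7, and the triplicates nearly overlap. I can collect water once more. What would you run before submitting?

First rule out unequal label dilution. The community regenerates unlabeled ammonium, so its ¹⁵N fraction, F, falls. A faster fall at low pH could produce your 13% with oxidation unchanged, even with overlapping triplicates and linear accumulation.

1. At each pH, pair bottles containing ¹⁵NH₄⁺ and unlabeled nitrite with bottles containing ¹⁵NO₂⁻ and unlabeled ammonium, matching the additions.
2. Measure nitrite and nitrate concentrations and ¹⁵N fractions at four times, including zero. Remove nitrite with sulfamic acid before analyzing nitrate.
3. If possible, follow F in the ammonium-labeled bottles and divide by its time average.
4. For nitrite-labeled bottles, let f be nitrite's mean ¹⁵N fraction over Δt. Nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.
5. Confirm that ¹⁵N leaving nitrite reaches nitrate, since the equations assume no other sources or sinks.

Claim inhibition only if it survives the correction or the nitrite-based estimate. If oxidation is very slow relative to the nitrite pool, rely on tracking F.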